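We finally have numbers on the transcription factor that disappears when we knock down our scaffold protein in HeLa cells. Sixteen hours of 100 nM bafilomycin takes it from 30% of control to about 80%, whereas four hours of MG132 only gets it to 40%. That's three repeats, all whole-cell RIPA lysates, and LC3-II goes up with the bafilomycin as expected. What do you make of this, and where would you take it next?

The bafilomycin rescue looks real, but it doesn't yet show lysosomal degradation, because the treatment times aren't comparable. MG132 gained 10 points in four hours and bafilomycin gained 50 in sixteen, which is about the same rate. Sixteen hours of bafilomycin also disturbs mTORC1, iron and cholesterol handling, any of which could raise a transcription factor indirectly. LC3-II only confirms that the drug worked.

I'd first run both drugs side by side for 0, 2, 4 and 8 hours, using 100 nM bafilomycin, 10 µM MG132 and DMSO, with ubiquitin and LC3 blots as controls. Include control siRNA cells, since a similar fold rise there would suggest an effect unrelated to the scaffold. Take RNA too, adding your 16 hour condition. If mRNA falls and recovers with the protein, pursue expression.

If mRNA is flat, ask whether knockdown shortens the half-life in 50 µg/mL cycloheximide, and which drug prevents that. An unchanged half-life points towards translation. If bafilomycin wins, confirm with E-64d and pepstatin A at 10 µg/mL each, and look for the factor in LAMP1 compartments before testing routes with ATG7 or LAMP2A knockdown.

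Lyse one set directly in hot SDS as well, because RIPA can leave chromatin-bound factors in the pellet and make redistribution look like loss. If you've used only one siRNA, add a second.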